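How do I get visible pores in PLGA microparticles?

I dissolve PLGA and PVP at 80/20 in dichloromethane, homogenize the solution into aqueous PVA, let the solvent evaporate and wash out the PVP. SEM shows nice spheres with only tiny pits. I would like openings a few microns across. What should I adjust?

Adjust the volume of polymer solution relative to the bath first, because pore size peaks in a narrow range. Start with oil volume = 0.02 × bath volume. Expect submicron pores at 1% v/v, micron-scale pores at 2–2.5%, and small or absent pores from 3%. Keeping dichloromethane below its water solubility, roughly 1–1.5%, sounds sensible but undershoots the peak. Tiny pits can therefore mean either too little or too much oil. This range rests on limited evidence, so image batches made at 1.5%, 2%, 2.5% and 3% before changing anything else.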